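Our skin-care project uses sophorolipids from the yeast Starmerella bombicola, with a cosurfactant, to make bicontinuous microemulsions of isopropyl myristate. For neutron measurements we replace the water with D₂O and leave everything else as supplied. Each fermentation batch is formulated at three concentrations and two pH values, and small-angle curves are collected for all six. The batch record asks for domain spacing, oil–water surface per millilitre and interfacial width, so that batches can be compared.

1. Record the spacing d and correlation length ξ from a Teubner–Strey fit restricted to the peak. Base batch comparisons mainly on these, remembering that multiple scattering may depress ξ.

2. Pin down the incoherent level separately wherever you can, then subtract it. Left free, it may soak up the signal you need to detect.

3. Obtain working values of K and the width t from I = Kq⁻⁴exp(−q²t²). Do not record them yet. This equation allows only one smoothed boundary, and a bulky, hydrogen-rich sugar layer probably scatters in addition. The result can be an excellent fit with an understated width and an overstated surface.

4. Multiply the subtracted intensity by q⁴exp(q²t²) and inspect it against q. This determines what may be reported. Pass the sample only if the trace becomes level after the peak. Fail it if a shoulder or upturn remains across credible backgrounds and widths, and do not rescue it by discarding points. Such shoulders are known from charged di-rhamnolipid without salt. Whether sophorolipids share them is uncertain, so inspect both pH values.

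5. Convert to surface per volume with S/V = πφ(1−φ)K/Q. Here φ is the ester's fraction of the ester-plus-water volume, and Q = ∫q²I dq. Use one integration and correction procedure, or processing differences will resemble batch differences.

6. Check the result against the spacing through a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous phases should give roughly 6–7, and values around 8 or above suggest overstatement. K/(2πΔρ²) is not an independent check, as it contains the same K.

7. Confirm that log d falls against log S/V with a slope near −1, excluding marked shoulders. Salted or more acidic controls can aid diagnosis, but never copy their areas across, because those areas really differ.

8. Write "apparent" beside S/V and t for passing samples, without taking a low t as proof of sharpness. For failures, withhold t and omit or flag S/V. If a figure is required, enter 14φ(1−φ)/d as a model-dependent estimate. Request contrast variation before attributing any excess to headgroups, since that explanation is untested.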